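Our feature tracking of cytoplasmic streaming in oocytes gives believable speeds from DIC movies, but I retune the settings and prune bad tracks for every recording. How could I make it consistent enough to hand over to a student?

I'd switch to particle image velocimetry (PIV) with one frozen set of settings. It follows patches of texture, so it copes with granules that drift out of focus and leaves no tracks to prune. PIVlab in MATLAB is easy to teach, and OpenPIV is a good Python alternative.

Standardise acquisition first, since variation there often drives the retuning. Fix the objective, Köhler alignment, DIC bias, exposure, temperature and focal depth. Choose a frame interval that gives about 2 to 5 pixels of movement.

Have the script correct whole-cell drift using the oocyte outline, subtract a heavily blurred copy of each frame to remove shading, and normalise contrast. Mask the nucleus and exterior, keeping a fixed margin from the cortex. Start with 64 pixel windows followed by 32, at 50% overlap, making sure the smaller window holds several granules. Replace hand pruning with a normalised median test at a threshold of 2, and flag movies that lose more than about 10% of their vectors. Report median speed over a fixed duration, leaving out interpolated vectors.

Tune on five or six recordings spanning your best and worst, then lock the settings and compare with your existing results on different movies. PIV may read a little lower because it averages locally. A frame shifted by a known amount checks accuracy, and a fixed oocyte gives a rough noise floor. If the fields are noisy but the flow is steady, use ensemble correlation over 10 to 20 frame pairs.

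If you need individual granule paths, keep your tracker with the same preprocessing and prune by rule, starting with a forward-backward error below one pixel and a minimum length of five frames.

For the handover, write a one-page protocol and have every run save its settings and a vector overlay. Then analyse five movies independently of the student. If you differ by more than about 5%, compare your masks first.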